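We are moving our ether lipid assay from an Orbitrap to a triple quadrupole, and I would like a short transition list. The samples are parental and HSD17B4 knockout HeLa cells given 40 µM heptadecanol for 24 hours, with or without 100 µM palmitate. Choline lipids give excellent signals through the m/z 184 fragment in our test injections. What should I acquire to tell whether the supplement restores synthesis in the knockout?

The usual shortcut is to let the bright phosphatidylcholine (PC) signals represent all ether lipids, but that would miss the rescue. Palmitate leaves ether PC labeling low in beta-oxidation mutants even as their ether phosphatidylethanolamine (PE) recovers almost entirely. It also cuts parental ether PC labeling, so pooling transitions distorts the comparison. Changing the detector cannot remove this biological difference.

Build the list around PE(O-39:7). Add PC(O-37:4) as a secondary target, PE(14:0/14:0) and PC(14:0/14:0) as standards, and PE(O-37:5) and PE(O-39:6) for corroboration. Verify the peaks against your Orbitrap assignments and confirm that they grow during labeling.

Prepare heptadecanol-free partners for every condition. For each target, compute (area / own class standard area) × standard amount / mg protein, then subtract the partner's value. The units are arbitrary.

Call it rescue when palmitate raises the knockout's corrected PE signal, and show how close it comes to both supplemented and unsupplemented parental cells.

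Also monitor a palmitoyl-containing diacyl PC. If it rises as other PCs drop, suspect altered PC composition before pathway inhibition, although that explanation remains unproven.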